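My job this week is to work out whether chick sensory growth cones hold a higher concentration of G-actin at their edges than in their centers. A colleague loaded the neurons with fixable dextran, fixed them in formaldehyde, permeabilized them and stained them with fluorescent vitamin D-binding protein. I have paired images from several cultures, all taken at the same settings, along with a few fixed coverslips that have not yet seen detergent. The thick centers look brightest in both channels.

Dividing the stain by dextran is the step I must get right, because raw brightness in a growth cone mostly reports thickness. Those bright centers say little about concentration yet.

Is that division enough? With DNase I it wouldn't be, since that probe also binds filament pointed ends and mitochondria. I'd have to extract sister cells alive and measure what remained in each region. But these were stained with vitamin D-binding protein, which recognizes the opposite face of the monomer and is selective for G-actin. The extra binding that calls for that control belongs to a probe we didn't use, so I'll do the standard analysis.

1. I'll check that the channels line up and that neither is saturated, then subtract background from both.

2. I'll mask pixels with negligible dextran, because a tiny denominator at the very edge could produce a false bright rim.

3. I'll outline the periphery and center by the same rule in every cone, before looking at any ratio images.

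4. For each outline, I'll calculate R = mean stain intensity/mean dextran intensity.

5. For each cone, I'll calculate E = R(periphery)/R(center). This cancels differences in dextran loading, and a value above one indicates enrichment at the edge.

6. I'll use the spare coverslips to image dextran in the same fixed cells before and after permeabilization. A modest, even loss will cancel out of E. Greater loss from one region would mean that I can't trust the marker for volume.

7. I'll plot E for individual cones, grouped by culture, to see whether the pattern repeats between preparations.

In the write-up, I'll call this a relative comparison between regions. It provides no absolute concentration and doesn't reveal what share of the monomer is competent to polymerize.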